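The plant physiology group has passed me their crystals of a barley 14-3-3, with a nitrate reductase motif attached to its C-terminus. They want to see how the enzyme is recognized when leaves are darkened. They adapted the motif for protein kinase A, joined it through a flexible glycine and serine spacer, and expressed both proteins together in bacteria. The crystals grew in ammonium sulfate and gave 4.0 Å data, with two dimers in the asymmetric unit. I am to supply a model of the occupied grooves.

My first priority is to trace the chain from the folded domain to each phosphate and count the residues that fit. The kinase may have modified a spacer serine lying just before the motif's arginines. Read backwards, that resembles a normal site, and it could bind in reverse. Borrowing a standard peptide model would then give me the wrong direction and a phosphoresidue about five positions too late.

To make the count trustworthy, I will use maps calculated before any peptide is added. An isolated peak could be sulfate from these drops. I will also list all serines and threonines in the tail and mark arginines two or three positions away in either direction.

My starting points are the conserved C-terminal tryptophans of all nearby subunits. I must generate symmetry mates, since a tail often binds another dimer. From each tryptophan's alpha carbon, I will measure to that of the bound residue. The maximum reach is roughly 3.5 × n Å for a residue n positions later, so a serine six positions along cannot span 30 Å. Ten positions are enough for normal binding. A short distance alone settles nothing, because a longer tether can loop. What would implicate the spacer is continuous density with too few residues to reach the intended site. I will note which end of the groove it enters.

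Next I will build every feasible candidate both ways, refine them identically, and compare omit density, connectivity, geometry and bulky side chains. All four grooves need separate decisions.

I will request mass spectrometry for phosphate number and position, although finding the intended site modified will not show that it binds. Replacing the spacer serines with glycine or alanine and checking for changed density is stronger. Future spacers should contain neither serine nor threonine.

Reversal is thinly documented, so the intended motif remains my first hypothesis. If I cannot separate the alternatives, I will model only the supported backbone and phosphate and call the assignment ambiguous.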